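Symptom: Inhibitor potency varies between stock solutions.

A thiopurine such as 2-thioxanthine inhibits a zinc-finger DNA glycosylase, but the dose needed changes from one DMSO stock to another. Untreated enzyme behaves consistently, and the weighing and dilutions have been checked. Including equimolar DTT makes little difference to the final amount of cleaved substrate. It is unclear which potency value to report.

Suspect disulfide formed in DMSO, which can oxidise the zinc finger. 2-Thioxanthine itself is inactive at 400 µM. Analyse each stock by LC-MS and assay fresh, reduced, DMSO-free compound before reporting potency. Do not dismiss oxidation because DTT failed: equimolar thiols may merely halve the rate, leaving endpoints similar. Track zinc release for an hour at 500 nm using 100 µM PAR indicator and 5 µM enzyme without EDTA, alongside solvent and enzyme-free blanks. Compare rates with and without fivefold excess TCEP over compound, and verify oxidation by non-reducing mass spectrometry.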